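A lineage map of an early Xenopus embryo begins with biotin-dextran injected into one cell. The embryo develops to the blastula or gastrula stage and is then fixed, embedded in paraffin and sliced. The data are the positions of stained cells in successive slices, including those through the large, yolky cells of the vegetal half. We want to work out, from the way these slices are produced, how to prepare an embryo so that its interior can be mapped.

A cell can be mapped only if it stays in the section, and for that it needs the support of wax. Wax mixes with neither water nor alcohol. Alcohol must therefore replace the water, xylene must replace the alcohol, and wax must replace the xylene. An unfinished exchange at any stage can leave a soft centre.

Exchange time depends both on distance and on how readily solvent moves through the material. Considering distance alone, and remembering that xylene can embrittle tissue, we would clear for about 30 minutes. But if packed yolk exchanges slowly, alcohol would remain, and a single hour in wax would not make up for it. Crumbling could then signal too little clearing.

Slow exchange in yolk is a hypothesis, and it cannot supply a number. The number comes from bench experience, in which **12–16 hours of xylene**, some 25–30 times longer, is reported to improve sectioning. The procedure follows.

1. Preserve the structure with at least one hour in MEMFA.
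2. Remove water with 24 hours in 70% ethanol, one hour in absolute ethanol and one hour in absolute isopropanol.
3. Displace the alcohol with pure xylene for 12–16 hours, by default at room temperature.
4. Replace the xylene with paraffin for one hour at 65°C, then embed and cut 8–10 μm sections.
5. Expose the tracer with two minutes each in xylene, absolute ethanol and 70% ethanol, then a wash in Tris-buffered saline, pH 7.5.
6. Bind streptavidin–alkaline phosphatase, diluted 1:5,000, overnight at room temperature.
7. Wash, equilibrate in pH 9.5 phosphatase reaction buffer, and develop in 10% BM purple overnight, in darkness at 4°C.

Because the benefit is unquantified, verify on spare siblings that the yolk and blastocoel roof survive. To refine the time, vary clearing alone within one batch and compare each embryo's proportion of intact sections. The benefit is not established for yolk-poor tissue, other fixatives or longer infiltration.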